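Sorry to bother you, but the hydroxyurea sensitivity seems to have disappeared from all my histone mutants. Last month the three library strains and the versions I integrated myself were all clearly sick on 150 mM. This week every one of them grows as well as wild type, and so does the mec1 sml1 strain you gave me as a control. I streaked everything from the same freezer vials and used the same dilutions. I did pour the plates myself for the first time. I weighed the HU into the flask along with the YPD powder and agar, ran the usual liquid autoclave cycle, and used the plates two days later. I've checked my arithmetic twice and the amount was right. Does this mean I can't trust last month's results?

Last month's results should be fine. Autoclaving almost certainly destroyed the HU, which breaks down with heat. Your mec1 sml1 control is the giveaway: it should fail to grow on even a small fraction of that dose, so these plates have essentially no active drug.

Discard the batch and autoclave the YPD agar alone, leaving room for the HU solution. Make a fresh 1 M stock in water (76 mg/mL) and filter sterilize it. For 500 mL at 150 mM, make up the medium ingredients in 425 mL, autoclave, cool to about 55°C, and add 75 mL of room temperature stock, which contains 5.7 g of HU. Mix well and pour promptly. Keep the plates at 4°C and use them within about a week.

Then repeat the spotting with wild type and mec1 sml1 on every plate, plus a plain YPD plate, and score after two to four days at 30°C. The control should be dead and your mutants sick again. If mec1 sml1 still grows, try a fresh bottle of HU, since the powder also deteriorates when damp.

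It's an easy mistake on a first batch, and you included exactly the right control to catch it. Add other drugs, such as G418, MMS and rapamycin, after cooling too.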